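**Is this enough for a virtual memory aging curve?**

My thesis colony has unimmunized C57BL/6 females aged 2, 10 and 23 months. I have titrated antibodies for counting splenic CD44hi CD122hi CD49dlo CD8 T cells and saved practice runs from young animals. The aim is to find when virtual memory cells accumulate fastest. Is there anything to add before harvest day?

**Best answer**

Add Ly49, or you may put the fastest growth in the wrong interval. Your gate combines Ly49− virtual memory cells, which keep building up, with Ly49+ CD8 regulatory cells, which top out near your middle time point and later fall. Their sum overstates the early gain and flattens the late one. Genotype comparisons suffer too, since only the Ly49− cells seem to depend on T-bet.

Stain with clone 14B11 in a free channel and subdivide your final gate, taking naive CD8 and NK cells as negative and positive guides. For each spleen, find the Ly49+ fraction, f. The virtual memory count is the total gate count × (1 − f). Never carry f over from young animals. Graph both subsets as percentages and cells per spleen, and include extra 23-month mice because they vary considerably.

Other groups have had mixed results, so see whether the two curves diverge in your colony. Also check a fixed sample for strong Helios enrichment in the Ly49+ subset, which will not be purely regulatory.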